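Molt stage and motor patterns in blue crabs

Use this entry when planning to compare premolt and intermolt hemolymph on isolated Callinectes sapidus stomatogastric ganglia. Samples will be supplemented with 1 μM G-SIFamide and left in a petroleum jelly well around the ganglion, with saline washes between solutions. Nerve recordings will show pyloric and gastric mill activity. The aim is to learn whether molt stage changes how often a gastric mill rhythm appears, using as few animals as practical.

Testing both samples on each ganglion saves animals only if the first test leaves the second intact. In Cancer borealis it does not: one static exposure to this concentration in hemolymph cuts later gastric mill responses in unfed hemolymph roughly tenfold. Blue crabs are an open case, so begin with a check.

1. Fix the scoring rule in advance. In C. borealis, the rhythm is recognized by inferior cardiac bursts of at least one second, with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity. Confirm that this describes your species, since you must score the output you will compare.

2. Randomize pilot ganglia to two groups and handle them identically. Static wells can warm by up to 3°C, which could otherwise pass for a treatment effect.

3. Give one group the strongest planned treatment in the well, and give the other only the control solution. Do not substitute superfusion, because delivery may matter.

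4. Wash both groups for the interval you intend to use. Do not assume that waiting longer guarantees recovery. On limited evidence, 2–6 hours of washing fails to restore the response in C. borealis.

5. Challenge both groups with the strongest treatment at the same elapsed time. A weak probe that seldom evokes the rhythm in fresh tissue would reveal little.

6. Score the complete rhythm. Faster pyloric cycling or dorsal gastric bursting alone is insufficient, because both can survive in suppressed C. borealis ganglia.

7. Compare these challenges with the initial strong responses. A fall only in the pretreated group means carryover. A fall in both suggests rundown or suppression by the control itself.

8. Choose the design. If the rhythm repeats, test both molt stages on each ganglion in counterbalanced order. If it does not, randomize each ganglion to one stage and count only its first strong exposure.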